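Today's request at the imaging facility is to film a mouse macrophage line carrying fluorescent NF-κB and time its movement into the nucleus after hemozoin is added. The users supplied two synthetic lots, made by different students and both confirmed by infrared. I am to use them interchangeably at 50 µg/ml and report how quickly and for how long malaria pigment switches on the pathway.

I should not pool these lots yet. Equal masses can act differently if one student added acid quickly, skipped stirring or annealed hotter. That tends to give clumped nanocrystals, with the same infrared bands but stronger, earlier and shorter NF-κB activation than parasite-sized crystals. My movies could end up timing a feature of the synthesis.

My light microscope will not resolve 0.1 µm crystallites inside a clump, so both lots go for scanning electron microscopy and powder diffraction. I need evenly sized crystals of 0.8–1.0 µm as well as narrow peaks, since oversized crystals also diffract sharply. A failed lot gets remade with stirred dissolution, a stirred 20-minute acid addition to about pH 4, and 18 hours at rest at 70°C. I will then film each lot separately in one session, sampling often enough to catch an early peak.

I will also request parasite-derived pigment for neighboring wells at the same heme dose. It can be more inflammatory than synthetic material, though support for that is slim. Only those wells can tell me which way our substitute errs.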